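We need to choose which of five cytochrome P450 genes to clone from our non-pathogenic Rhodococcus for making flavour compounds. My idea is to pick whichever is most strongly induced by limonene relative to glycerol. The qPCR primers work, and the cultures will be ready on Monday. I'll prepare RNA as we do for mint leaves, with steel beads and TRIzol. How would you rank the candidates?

Your ranking depends on intact RNA, which the leaf protocol will rarely recover from Rhodococcus. Uneven degradation could reorder your candidates.

Despite their waxy coat, these bacteria yield dependably to enough lysozyme. Incubate each 10 mg pellet in 100 µL at 40 mg/mL, at 37 °C for an hour, with no SDS. Continue with a silica kit's lysis buffer and column, since TRIzol tends to fail even after digestion. DNase-treat and check the ribosomal bands.

Then rank by reference-normalized fold change. Treat close scores as ties, because expression might move during that hour.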